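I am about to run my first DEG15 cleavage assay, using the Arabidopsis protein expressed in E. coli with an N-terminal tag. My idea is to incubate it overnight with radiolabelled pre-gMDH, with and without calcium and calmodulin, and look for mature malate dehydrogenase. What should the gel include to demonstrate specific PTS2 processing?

Above all, it needs thiolase and citrate synthase precursors. Going by what has been reported, you can expect pre-gMDH to mature in both conditions and those two to remain whole. Since accurate pre-gMDH cleavage has been described for an unrelated protease too, your intended gel would not demonstrate specificity.

Give each of the three substrates an active-enzyme, an inactive-enzyme and a buffer lane. Use 10 µL substrate and 10 µL enzyme at 30 °C overnight, in 2 mM Ca2+ plus calmodulin or in 2.5 mM EDTA/EGTA.

Keep the batch even if only pre-gMDH shifts, because the others may simply resist cleavage in your assay. Run it again with non-denatured cotyledon extracts from wild-type and deg15 knockout seedlings. If nothing but wild type matures them, your enzyme is faulty or missing a plant component, so try another source. If wild type fails, or the knockout cuts equally well, draw no conclusion about the batch and turn to knockout rescue in plants.

Make your claim once all three mature in the active-enzyme lanes alone.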